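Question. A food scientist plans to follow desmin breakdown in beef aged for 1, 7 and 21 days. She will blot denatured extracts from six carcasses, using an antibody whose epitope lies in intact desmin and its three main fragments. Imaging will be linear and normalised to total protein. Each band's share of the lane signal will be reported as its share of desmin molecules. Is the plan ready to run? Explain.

Model answer. The calculation assumes one conversion from signal to amount for four different species. Where conversions differ, easily detected species are overcounted and the others undercounted. Linear imaging and loading corrections leave this error untouched.

If this antibody sees small desmin fragments poorly, the meat will seem less degraded than it is. If it prefers them, breakdown will be exaggerated. Both biases occur with junctophilin-2, without an established explanation. Evidence from that one protein justifies a check, but predicts no direction for desmin.

The plan is therefore incomplete: fragments can keep a whole epitope and still blot with very different efficiencies. She should digest purified desmin, identify the products by mass spectrometry, and compare Coomassie-stained and blotted dilutions. Stain intensity over calculated mass approximates molar amount, and blot intensity over that amount gives a response factor. She should check the factors in denatured beef extract spiked with digest. If they agree within error, raw shares suffice. Otherwise, she should divide each band by its factor before calculating percentages.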